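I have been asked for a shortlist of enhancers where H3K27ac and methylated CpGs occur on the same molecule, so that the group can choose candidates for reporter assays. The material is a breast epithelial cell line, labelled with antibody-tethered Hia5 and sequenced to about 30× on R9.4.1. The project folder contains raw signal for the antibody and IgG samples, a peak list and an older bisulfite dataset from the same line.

Every candidate will depend on CpG calls made in stretches rich in 6mA. That makes the CpG caller my biggest decision. Megalodon's all-context model would give me both marks in one pass, but adjacent 6mA changes the current and badly weakens its CpG calls. I could end up shortlisting calling errors. Nanopolish's hidden Markov model holds up despite having no description of 6mA, so I will use that. nanoHiMe would serve equally well.

First, I will basecall with Guppy's standard high-accuracy model and align with minimap2.

Next come `nanopolish index` and `nanopolish call-methylation`. The score is ln[P(signal | methylated) / P(signal | unmethylated)]. I will treat 1.5 and above as methylated and −1.5 and below as unmethylated, leaving intermediate scores out of my denominators. Tightly spaced CpGs share a call, so I must not count them as independent support.

For the histone mark, I will run nanoHiMe's 6mA calling on windows of around 50 bp. Shorter windows would cost accuracy, and I do not need individual adenines. Averaging Megalodon's adenine probabilities per window is an acceptable fallback.

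I will sweep the nanoHiMe cutoff from a stringent starting value of 32. At each setting, I will compare the fraction of positive windows within peaks between antibody and IgG, looking for a good ratio that preserves enough sensitivity.

Then I can join the tables on read identifier and position, and rank adequately covered enhancers by the methylated fraction on their labelled molecules.

Before sending anything, I will calculate correlation and mean signed difference against bisulfite, separately within and outside labelled domains. A good genome-wide figure could conceal local errors, and I cannot assume their direction. The evidence behind this choice is narrow, coming from nanoHiMe's developers and covering one Megalodon model. If we move to R10 or Dorado, I will test afresh on amplified DNA that is untreated or treated with M.SssI, Hia5 or both.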